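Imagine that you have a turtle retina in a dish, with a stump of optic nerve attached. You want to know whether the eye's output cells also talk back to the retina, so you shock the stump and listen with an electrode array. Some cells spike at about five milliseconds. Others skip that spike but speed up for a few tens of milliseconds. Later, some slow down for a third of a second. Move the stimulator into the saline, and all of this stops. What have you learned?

You have learned that the responses require stimulating the nerve. It is tempting to add that cells lacking the first, antidromic spike must have been excited through gap junctions. But nerve stimulation might alter a cell's excitability without producing that spike, and shocking saline cannot test this. Each phase has to earn its own explanation.

Start with cells that fire more than once a second, since you cannot see a silent cell slow down. In the dark, deliver 100–200 shocks at intervals of 1–1.5 seconds. Divide the response at 0, 10, 20, 40, 80, 160, 320 and 640 milliseconds. Bootstrap the trials to compare each window's rate with the 320 milliseconds before the shock, and apply Bonferroni correction. Inspect raw latencies before calling the first window antidromic.

Now comes the step that matters most. Follow those same cells into 100 micromolar meclofenamic acid to block gap junctions. The slowing should go, which tells you the drug is working. Yet you should expect the speeding up to stay. Coupling alone then becomes a poor explanation for it, and a passing change in intrinsic excitability becomes plausible.

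Separately, block inhibition with 100 micromolar picrotoxin and 1 micromolar strychnine. If that also removes the slowing, you have evidence for feedback through coupled inhibitory amacrine cells.

Next, raise potassium to 13 millimolar in place of sodium. More excited cells with an unchanged antidromic fraction would hint at excitability, although potassium also alters the network and which cells qualify.

If you add flicker, fit spike probability against the filtered stimulus at each delay, using a sigmoid with both bounds free. A higher floor indicates nonspecific firing, and a lower ceiling indicates reduced gain.

Remember that this picture rests on slim evidence from salamander, so turtle needs checking. The block may also be partial, and we have excluded neither excitatory synapses nor efferent fibers.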